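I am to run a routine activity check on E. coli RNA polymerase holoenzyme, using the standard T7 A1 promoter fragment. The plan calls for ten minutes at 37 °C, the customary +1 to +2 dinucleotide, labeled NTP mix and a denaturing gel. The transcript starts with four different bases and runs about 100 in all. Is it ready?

A very short primer is being trusted to hold its register. That can fail on a repeat, where it can shift and still pair. At the human mitochondrial light-strand promoter, which starts with three identical bases, the dinucleotide slips or forms a dead end, so activity should read low. There I would use the 5′-phosphorylated +1 to +3 homopolymer, since the apparently anchored +2 to +4 trimer primes poorly.

My start has no repeat, however. Sliding the primer along those opening bases loses the match, and dinucleotide priming is long established for this enzyme and promoter. I'll keep the dinucleotide and run the plan as written.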